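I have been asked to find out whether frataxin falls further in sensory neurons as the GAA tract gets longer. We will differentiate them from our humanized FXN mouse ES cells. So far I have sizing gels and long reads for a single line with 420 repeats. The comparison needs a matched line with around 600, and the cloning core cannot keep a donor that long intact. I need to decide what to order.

The neurons must wait until I lengthen the resident allele. I will order wild-type Cas9 and electroporate it precomplexed with one guide, cutting about 15 bp from the repeat. Nicking works for C9orf72 but could leave me empty-handed at FXN. Cutting should leave most tracts alone and add roughly 100–240 repeats in a few percent, so I will size 250 clones and confirm gains with long reads. Cut, unexpanded siblings will control for flanking indels. Since support is limited and varies among labs, I will first verify the yield against untreated subclones.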